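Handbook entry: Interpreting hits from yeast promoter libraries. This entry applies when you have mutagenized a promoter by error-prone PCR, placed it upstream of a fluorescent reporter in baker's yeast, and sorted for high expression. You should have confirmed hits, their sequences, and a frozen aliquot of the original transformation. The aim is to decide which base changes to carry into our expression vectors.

A trace variant in the template can become the library's majority before sorting, so even a change common to all your otherwise different hits may do nothing.

1. Plate unsorted cells, selecting only for the plasmid, so that expression does not guide the sample.
2. Sequence about four random clones, because the template read cannot supply library frequencies.
3. Flag changes present in both these clones and the hits as likely background, since they were common already. Absence from four does not prove rarity.
4. Rebuild candidates singly in a verified promoter, because counts alone cannot establish an effect.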